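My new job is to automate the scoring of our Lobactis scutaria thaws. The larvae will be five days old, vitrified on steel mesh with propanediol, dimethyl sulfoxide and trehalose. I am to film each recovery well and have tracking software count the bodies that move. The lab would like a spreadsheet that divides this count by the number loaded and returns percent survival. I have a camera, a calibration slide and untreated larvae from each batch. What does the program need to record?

It needs outlines as well as tracks. These larvae come back swimming normally at about a third to a half of their usual volume, so a motion filter will pass them without showing that anything is missing.

I'll film at 24 hours after warming and keep only normally shaped bodies moving directionally. For sizing, I'll image them and untreated larvae of the same batch and age in shallow wells with a flat meniscus, calibrated with the stage micrometer. Each fitted ellipse gives V = (4/3)πb²c, with b the semi-major and c the semi-minor axis. I'll compare volume histograms and medians, since length alone understates the loss.

Why are they small? Most likely they crack and the pieces keep swimming, which would give one larva several tracks. They might instead shrink or shed tissue, leaving one swimmer each. My output doesn't depend on which is true, because in neither case does a good track prove an intact larva.

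I'll name the column "swimmers recovered per larva loaded" and put median volume relative to controls next to it.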